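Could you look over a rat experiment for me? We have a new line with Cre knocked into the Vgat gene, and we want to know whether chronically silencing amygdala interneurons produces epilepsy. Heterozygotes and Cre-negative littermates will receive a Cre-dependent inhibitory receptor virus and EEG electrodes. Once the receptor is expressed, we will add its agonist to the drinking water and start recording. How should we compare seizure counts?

Make the comparison within carriers, because your groups differ in genotype as well as silencing. Heterozygous Vgat-FlpO mice can seize after injection and implantation alone, sometimes as often as mice weeks after interneuron ablation. The evidence is limited and may not transfer to rats, so check your line.

Allow two weeks of recovery, then record at least one week of continuous video-EEG before dosing. Randomize carriers to agonist or vehicle, add reporter-only carriers given agonist, and record four more weeks. Compare changes from baseline. If carriers already seized, claim at most that silencing worsened epilepsy.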